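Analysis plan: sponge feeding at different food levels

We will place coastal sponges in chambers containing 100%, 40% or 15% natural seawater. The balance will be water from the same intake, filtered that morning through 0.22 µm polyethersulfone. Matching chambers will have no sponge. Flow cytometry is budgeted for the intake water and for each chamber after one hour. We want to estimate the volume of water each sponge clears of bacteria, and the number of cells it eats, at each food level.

A quick analysis based on the mixing percentages would understate the food offered, most severely in the leanest chambers. About a tenth of coastal prokaryotes pass such filters, with the amount depending on membrane material.

We will plan with N₀ = N × [D + (1 − D) × f], where N is intake abundance, D is the natural seawater fraction and f is passage. Taking f = 0.12, with a range of 0.09-0.15 for polyethersulfone, the diluted chambers will start near 47% and 25% of N.

Because that range is provisional, we will measure f daily as filtrate count over intake count, including dim cells. We will also add time-zero counts for every chamber. Clearance will be (V/t) × ln(N₀/Nₜ) for volume V and duration t, minus the same quantity in sponge-free chambers. Ingestion will be clearance times mean measured abundance. Filtrate counts will never be subtracted as blanks.

Passing cells are smaller and belong to a different mix of taxa, so we will report that dilution changes the kind of food as well as its amount.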